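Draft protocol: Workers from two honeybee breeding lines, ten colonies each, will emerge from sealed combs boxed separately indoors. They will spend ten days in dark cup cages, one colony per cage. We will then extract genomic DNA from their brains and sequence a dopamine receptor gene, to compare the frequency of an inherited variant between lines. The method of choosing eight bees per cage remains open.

Comments: Drifters from other hives would normally be a concern, but separate emergence excludes them.

The draft samples equally old animals that may be unequally mature, which distorts comparisons whenever the measured trait changes with maturity. Caged workers turn nurse-like or forager-like by day 8, so brain expression studies should classify them by cuticular hydrocarbons, glands and weights before selection. These bees may well diverge too. However, a worker keeps her inherited alleles whichever state she enters, so the divergence cannot move the frequency being estimated. Ordinary sampling will do.

1. Take eight bees at random from each cage.
2. Extract DNA and genotype each individually.
3. Compare the lines, treating colonies as the replicates.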